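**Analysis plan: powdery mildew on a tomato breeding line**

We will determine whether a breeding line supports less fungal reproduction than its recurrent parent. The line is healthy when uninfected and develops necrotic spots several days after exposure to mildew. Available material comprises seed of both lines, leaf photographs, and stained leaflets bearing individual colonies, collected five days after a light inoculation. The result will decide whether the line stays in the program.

**Primary endpoint.** We will compare conidiophores/mm² seven days after inoculating both lines together at about 100 conidia/mm², verified on agar-coated coverslips. The existing slides cannot exclude resistance, because low doses can delay necrosis and leave the fungus ample living tissue through day five.

**Scoring.** One leaflet from each of at least ten plants per line will be stained with trypan blue. Mature conidiophores will be summed over five random 0.16 mm² fields and divided by 0.8 mm², since merged colonies cannot be scored individually. Necrotic and empty fields will be included. Plants will be replicates, with independent inoculations as blocks.

**Secondary endpoints.** At about 1 conidium/mm², we will record hyphal length through day four and conidiophores per colony on day five.

**Interpretation.** Normal early growth with lower late sporulation will suggest late-acting resistance, without establishing necrosis as its cause. A negative result will stand only if spots clearly preceded harvest. Because the settings rest on one Arabidopsis mutant, a pilot will check them, and harvest will move if needed to about three days after spotting begins.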